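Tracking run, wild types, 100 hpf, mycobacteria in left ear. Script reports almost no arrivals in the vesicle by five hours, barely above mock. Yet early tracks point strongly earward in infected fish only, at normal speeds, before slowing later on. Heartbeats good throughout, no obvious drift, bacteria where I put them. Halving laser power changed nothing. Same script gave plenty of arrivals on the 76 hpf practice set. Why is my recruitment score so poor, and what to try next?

Your script is probably missing macrophages gathered just outside the ear. At 76 hpf they enter the vesicle readily, but by 100 hpf they tend to collect around it, which fits your earward tracks slowing later.

To confirm, overlay the script's region and track endpoints on a few final raw stacks, using orthogonal views.

If cells are piled up outside, count the vesicle and a surrounding band separately, then compare their sum with mock. There's no established width, so end the band where macrophage density in infected pilot fish falls to mock levels. Fix it before comparing groups, and check that slightly different widths give the same conclusion. For an inside-only count, inject at 3 dpf.

If uncounted cells are inside, the ear may have outgrown your practice region, or tracks may be dropped as cells cluster. Redraw the region per fish and count independently of tracking. Should cells stall far away, check unmounted siblings at five hours to test for effects of prolonged anaesthesia and mounting.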